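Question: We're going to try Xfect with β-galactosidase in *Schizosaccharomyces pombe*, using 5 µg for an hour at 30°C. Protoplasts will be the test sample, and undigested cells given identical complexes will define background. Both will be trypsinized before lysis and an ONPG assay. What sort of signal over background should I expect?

Best answer: Your blank is only blank if a barrier works as you imagine. Whenever exclusion is inferred from size alone, the supposed negative may contain real signal, and subtracting it erases a success. If enzyme gets past the fission yeast wall, your ratio could be near one even with good delivery.

There is reason to suspect this. In *Saccharomyces cerevisiae* and *Candida utilis*, Xfect loads that enzyme about equally with the wall on or off. Nobody knows how, and your yeast's wall is different, so check.

Define background with protein lacking peptide, separately for each cell preparation. If intact cells show a similar excess over background to protoplasts, stop digesting. Then compare early and mid-log cells in PBS and in salt-free 10 mM MES, pH 6.0. Intact early-log cells in MES are the best first bet, since that combination more than doubles activity in *C. utilis*.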